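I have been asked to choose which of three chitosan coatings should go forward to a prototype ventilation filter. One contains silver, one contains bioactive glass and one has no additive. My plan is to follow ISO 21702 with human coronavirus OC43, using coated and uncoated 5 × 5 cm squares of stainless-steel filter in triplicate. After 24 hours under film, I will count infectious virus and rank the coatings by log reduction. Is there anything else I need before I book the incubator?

I need plastic dishes. The uncoated filter alone cuts recoverable OC43 by about 4.5 log over a wet day, while plastic loses under 1 log. A coating could score zero against that steel and still leave hundreds of times less virus than plastic, and I would wrongly call it inactive.

I will put 400 µL at 10⁸ focus-forming units/mL on every square and on three sterile Petri dishes, cover with 4 × 4 cm film, and incubate them together for 24 hours at 25 °C and over 90% humidity. Extra bare squares get washed off immediately.

In mean log₁₀ titres per cm², immediate recovery minus plastic gives me natural decay, and plastic minus bare gives the steel's effect. Bare minus coated is the standard score. Plastic minus coated describes the whole article, and I must label it as a departure from the standard.

That last figure cannot pick my winner, since a coated filter can beat plastic and trail steel. I will report both references if they diverge, and recommend a coating for wet performance only if it beats bare filter.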